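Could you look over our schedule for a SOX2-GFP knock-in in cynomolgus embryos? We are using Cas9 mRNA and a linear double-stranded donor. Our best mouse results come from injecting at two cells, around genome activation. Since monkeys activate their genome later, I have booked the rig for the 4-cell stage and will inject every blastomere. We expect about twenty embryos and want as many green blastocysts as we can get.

Move the booking and inject zygotes once two pronuclei appear, checking from about six hours after sperm injection. Following genome activation does not reproduce the mouse benefit in cynomolgus embryos. Knock-in drops sharply at two cells and further at four.

To gain more, add CasRx mRNA at 100 ng/µl with three or four POLQ guides at 50 ng/µl each. This temporarily suppresses end joining that competes with homology-directed repair.

The evidence on stage is thin, so you could test later injection, but keep it only if it outperforms sibling zygotes.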